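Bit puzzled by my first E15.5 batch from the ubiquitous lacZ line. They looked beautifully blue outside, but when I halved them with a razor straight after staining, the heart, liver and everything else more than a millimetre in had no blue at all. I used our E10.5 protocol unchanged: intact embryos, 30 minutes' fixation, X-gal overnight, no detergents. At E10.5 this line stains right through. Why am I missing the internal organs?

Your stain almost certainly never reached them. An E10.5 embryo is small and permeable, but by E15.5 the bulk and developing skin limit X-gal to the outer layers, giving exactly that blue shell.

Next time, open the embryos before staining. Fix for about 15 minutes to firm them up, halve them sagittally or dissect out the organs, then fix for another 30 to 45 minutes on ice. Use 0.2% glutaraldehyde in PBS with 2 mM magnesium chloride and 5 mM EGTA. Add 0.02% NP-40 and 0.01% sodium deoxycholate to three 20 minute washes and to the stain, then rock overnight in 1 mg/ml X-gal at 37°C in the dark. Detergents help, but won't get you through an intact embryo, and dense organs such as liver may need 1 mm slices.

Keep the pH around 7.5 and include a wild-type littermate, because gut and kidney can show endogenous activity at this age.

If you haven't postfixed this batch, put the halves into fresh stain tonight. Blue cut faces would confirm the diagnosis, although a blank result means little because the poorly fixed interior has already spent a night in stain.

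For even coverage, or if an organ stays white after slicing, stain 10 to 20 µm cryosections from a fresh, lightly fixed embryo before calling anything negative.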